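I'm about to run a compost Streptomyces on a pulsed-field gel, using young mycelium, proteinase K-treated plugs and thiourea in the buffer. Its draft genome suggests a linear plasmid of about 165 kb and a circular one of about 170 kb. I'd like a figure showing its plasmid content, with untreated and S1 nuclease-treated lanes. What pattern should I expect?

You're asking a size measurement to display two things of almost equal size. Such pairs tend to appear as one, and readers credit the signal to whichever they expect. On blots of edited malaria parasites, what is probably a piece of the tagged editing enzyme can similarly be taken for a target protein carrying the same tag.

If your draft is right, I suspect you'll see one plasmid band per lane, at the same height. The linear molecule will enter both lanes, while the circle may stay in the well until S1 lets it catch up. Your figure would seem to show a lone linear plasmid.

That pattern sets only a minimum count, so add a Southern blot extending up through the wells, with a separate probe for each replicon. A retained circle should give well signal without S1 and band signal with it. Signal in both bands won't prove linearity, since some circles run in untreated. Check each plasmid with an enzyme cutting once, nowhere near its putative ends. The circle should yield one full-length fragment, and the linear plasmid two shorter ones, though a single probe may reveal only one of those.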